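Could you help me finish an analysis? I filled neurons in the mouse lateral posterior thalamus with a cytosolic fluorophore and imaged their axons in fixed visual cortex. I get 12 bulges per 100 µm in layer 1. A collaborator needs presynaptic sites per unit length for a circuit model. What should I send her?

Sending 12 as a synaptic density would include any non-synaptic bulges and omit synapses between bulges. Published proportions conflict, whether through pathway or technique, so test your own.

Examine the same axons, shafts included, by volume electron microscopy. Multiply 12 by the fraction of bulges bearing synapses, then divide by the fraction of presynaptic sites your imaging caught.

Until then, send 12 labelled as raw varicosity density. Have her run the model from about 7 to 17, stating that this assumes fractions of 0.6–1 and 0.7–1, respectively.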